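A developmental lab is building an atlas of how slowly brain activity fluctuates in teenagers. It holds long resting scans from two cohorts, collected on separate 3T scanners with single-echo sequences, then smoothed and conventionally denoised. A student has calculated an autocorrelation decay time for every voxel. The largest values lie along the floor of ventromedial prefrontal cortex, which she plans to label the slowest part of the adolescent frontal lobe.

Adjusting the map for signal quality comes before any labeling.

**1. How should she make that adjustment?**

She should compute temporal signal-to-noise ratio as tSNR = temporal mean / standard deviation, using the mean from before denoising. Within each cohort, she fits decay time = intercept + slope × tSNR across voxels and keeps the observed minus predicted values.

**2. Wouldn't poor signal simply make her estimates too short?**

White noise would. In smoothed data, however, the noisiest voxels near the sinuses can look slowest, and tSNR may account for around half the spatial variance. Breathing, motion and drift are plausible but unconfirmed causes. Findings vary between labs, so she should plot decay against tSNR to see whether her own slope is negative.

**3. What would justify putting the pattern in the atlas?**

She should align the cohorts' residual maps and correlate them. Clear agreement supports reproducible organization that tSNR does not explain. Her caption should still stop short of claiming a neural origin, because similar anatomy can produce similar artifacts in both cohorts.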